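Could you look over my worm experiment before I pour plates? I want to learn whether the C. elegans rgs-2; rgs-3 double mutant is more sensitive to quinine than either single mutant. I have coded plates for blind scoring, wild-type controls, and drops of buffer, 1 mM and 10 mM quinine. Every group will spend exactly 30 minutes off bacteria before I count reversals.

Replace the fixed wait with tests at 10, 30, 45 and 60 minutes, using separate worms of every genotype, including wild type, each time. The singles shift from seemingly defective to hypersensitive by around 30 minutes, whereas the double takes 45 to 60, so your design could give the answer backward. For each dose, plot the mutant response minus the wild-type response from the same time, since wild-type avoidance also fades. These timings are provisional, so keep going if a curve is still rising, and compare the strains by their entire curves.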